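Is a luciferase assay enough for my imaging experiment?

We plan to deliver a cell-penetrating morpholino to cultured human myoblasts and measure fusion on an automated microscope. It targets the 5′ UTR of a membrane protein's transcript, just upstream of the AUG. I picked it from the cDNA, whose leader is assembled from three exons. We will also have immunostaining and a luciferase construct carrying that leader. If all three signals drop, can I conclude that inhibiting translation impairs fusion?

A morpholino that binds mature mRNA can also meet its target in pre-mRNA, where it can disrupt splicing. Either action could lower your staining and fusion. Your reporter has no introns, so it cannot show which is happening to the endogenous transcript.

Start by placing the target on the genome. Flag it if it lies within an internal exon, even an untranslated one, or touches or crosses a junction. Binding within internal exons causes skipping in some cases in human muscle cells. Junction-spanning oligos can cause intron retention with only about 12 bases pairing in a row. That finding rests on limited evidence in frog embryos, so it sets no safe length, and you need to test your own cells.

The most useful addition is RT-PCR on wells given your imaging dose. Put primers in the exons on either side of a targeted internal exon and look for a shortened product. Also amplify across the nearby intron and look for a lengthened one, adding a primer inside the intron if it is long.

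Use DNase and run a sample without reverse transcriptase. Require the abnormal product to be more abundant than in parallel wells given control oligo, then sequence it. Sequence alone cannot distinguish retention from genomic DNA or normal precursor.

Next, measure the properly spliced product relative to a reference transcript, because nonsense-mediated decay may hide much of the abnormal RNA. Repeat the fusion assay with a non-overlapping morpholino, and check splicing in close paralogues.

Unchanged RNA makes a large splicing effect unlikely at that site and time, though specificity controls remain necessary. A fall in normal product alone is unresolved, as the faulty RNA may have decayed or failed to amplify, or expression may be lower. If an abnormal product is enriched, describe your reagent as blocking splicing and possibly translation too. Add the RNA wells before making your claim.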